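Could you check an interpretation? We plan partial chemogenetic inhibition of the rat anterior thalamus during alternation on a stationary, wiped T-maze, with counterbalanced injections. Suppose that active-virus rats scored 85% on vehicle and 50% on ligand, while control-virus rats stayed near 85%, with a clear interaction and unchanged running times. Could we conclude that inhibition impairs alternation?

Whenever one system is suppressed and only final success is scored, I ask whether another could be concealing the loss. On stationary mazes, partly silenced rats can perform well, probably by recognising individual arms. That is why such experiments benefit from rotating the maze between sample and choice.

Concealment, however, needs a fallback that actually sustains performance. With two arms, your supposed 50% is chance. Nothing would be rescuing these rats, and rotation would have no hidden deficit to uncover.

So yes, that result would support your conclusion as it stands. Report the virus-by-drug interaction with its effect size, show the running times, and state that inhibition impairs standard rewarded alternation.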